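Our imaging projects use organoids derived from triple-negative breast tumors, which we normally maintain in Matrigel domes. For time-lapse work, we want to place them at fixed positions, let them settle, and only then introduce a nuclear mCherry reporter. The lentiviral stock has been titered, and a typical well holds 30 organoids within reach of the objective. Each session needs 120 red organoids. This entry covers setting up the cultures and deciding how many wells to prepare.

Embed in Matrigel mixed 1:1 with alginate microgels. Our usual domes allow almost no transduction once set, whereas this composite should give close to 90% positive organoids. Neither its Matrigel content nor the tight mesh of conventional alginate predicts its behavior.

1. Combine 0.5 wt% alginate with 0.1 wt% calcium carbonate. Add acetic acid dropwise at 1:500 to release calcium for crosslinking, and stir overnight at 1,000 rpm.
2. Blend for one minute and pass through a 100 µm strainer to exclude large fragments. Spin at 20,000g for 20 minutes.
3. Neutralize and equilibrate with two overnight medium exchanges, since residual acid harms cells. Pellet again.
4. Combine equal parts packed slurry and Matrigel at 4 °C, where Matrigel stays liquid. Do not increase the alginate, because 1 wt% microgels stiffen the matrix and a 2:1 ratio slows stress relaxation. Either can alter organoid shape.
5. Position organoids at one shallow depth, as buried ones grow poorly. Allow 5–10 minutes at 37 °C for setting.
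6. Pipette vector into the medium above the gel. Pilot dose and exposure first, because the supporting evidence covers only one organoid type and reporter. Include pure Matrigel to show the barrier, suspension transduction to verify the stock, and vector-free wells to establish background.
7. A few days later, record the positive organoid fraction and the labeled cell fraction within each organoid at several depths. If only the suspension control works, revisit dose, depth and the microgel batch.
8. Divide the organoids required by the product of imageable organoids per well and positive fraction. Using 0.8 until your pilot supplies a value, 120/(30 × 0.8) gives five wells.

Labeling within an organoid can be patchy. When every cell must carry the reporter, transduce in suspension and select before embedding.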